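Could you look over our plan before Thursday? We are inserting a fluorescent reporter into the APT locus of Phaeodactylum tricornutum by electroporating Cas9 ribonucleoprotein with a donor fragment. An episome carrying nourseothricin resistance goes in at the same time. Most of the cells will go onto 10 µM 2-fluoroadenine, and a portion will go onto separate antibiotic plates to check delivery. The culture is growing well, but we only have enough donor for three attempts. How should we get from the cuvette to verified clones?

Your plan needs one more ingredient: put 5 µg/ml adenine in the 2-fluoroadenine (2-FA) agar. You should recover substantially more knockouts while keeping effective selection.

Drug alone looks like the logical choice, since your mutants will lack the enzyme that salvages adenine, and this dose visibly harms wild-type cells. Even so, omitting it costs you edited colonies. Nobody has established why.

1. Rest the pulsed cells in nonselective medium for about two days. Leftover APT protein can still activate the drug after the gene is disrupted, so it needs time to decline.
2. Pour half-salinity L1 agar with 1.53 mg/L 2-FA (10 µM) and 5 mg/L adenine free base (37 µM). Make a few plates with 2-FA alone for your first attempt.
3. Lower the adenine to 1 µg/ml in the nourseothricin plates. This is a compromise, because many episome recipients retain APT and could be harmed by the full dose.
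4. Plate all the cells, using several densities to find one that gives separate colonies without background. On the first attempt, share the 2-FA portion equally between the two recipes.
5. Spread a guide-free control on both recipes, where nothing should grow. Assess viability on plain medium, so that adenine toxicity does not distort the count.
6. Incubate for two weeks or longer, then restreak the colonies.
7. Genotype both APT alleles and check the reporter junctions separately. Resistance only tells you that APT function is gone.
8. For each recipe, multiply the colony count by the fraction confirmed as edited and divide by the cells plated.

That last figure matters because the size of the benefit is not well established. The dose and resting time are also working values that may not be optimal. Keep your wild-type stock on its usual medium without adenine.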